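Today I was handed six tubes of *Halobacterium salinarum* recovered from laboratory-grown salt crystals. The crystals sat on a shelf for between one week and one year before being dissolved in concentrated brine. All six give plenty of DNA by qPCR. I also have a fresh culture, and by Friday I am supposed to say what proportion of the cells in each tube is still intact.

DNA outlasts cells, so I need propidium monoazide (PMA) to block templates behind broken membranes. In brine, though, a few percent of dead cells would pass as intact. Salt weakens the dye, and the S-layer seems to obstruct it. Adding water could burst my survivors.

What matters most is loosening that layer with EDTA in a sucrose-supported buffer, then reading a long target. That should spare the live signal while delaying the dead signal over 10 cycles. I could expect only about 6 if I skipped EDTA, or 3 with a 100 bp product.

1. I will prepare live and killed (70°C, 10 minutes) controls, and reserve aliquots for plating and live/dead microscopy.
2. I will gently resuspend each pellet in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose, going no lower in salt.
3. I will add 5 µl of 0.5 M EDTA in that buffer and wait 10 minutes. If live controls still contain rods, I need more EDTA. Heated cells are round anyway.
4. I will halve each sample, give one half 50 µM PMA, and keep both dark for 10 minutes, shaking occasionally.
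5. Both halves get 40 minutes in a 24-well plate, 0.5 cm from 470 nm LEDs in a foil-lined box, rocking on ice.
6. I will vortex 5 µl in 45 µl water for a minute, then use 1 µl per 10 µl qPCR targeting about 580 bp.

Taking ΔCt as Ct with dye minus Ct without, my answer is 2^−(ΔCt − live ΔCt), assuming efficient amplification. I want controls near zero and at least 10, plus standards containing 0, 25, 50, 75, 90, 99, 99.9 and 100% killed cells.

One cycle means half, so modest losses get ranges. This recipe rests on one strain, and my oldest cells may be fragile, so I will compare their staining before and after EDTA. My report will say "membrane-intact", which does not guarantee alive.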